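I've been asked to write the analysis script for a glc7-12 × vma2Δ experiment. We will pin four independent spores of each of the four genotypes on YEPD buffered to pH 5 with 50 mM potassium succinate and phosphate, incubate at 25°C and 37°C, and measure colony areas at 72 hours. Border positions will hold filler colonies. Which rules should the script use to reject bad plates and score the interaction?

Any rejection rule assumes that I know how the controls behave, and one of mine is a conditional mutant on plates picked to suit its partner. The label "temperature-sensitive" describes a strain under a particular recipe. Move it to another and it may grow at the supposedly forbidden temperature.

The tempting rule is to reject any 37°C plate on which glc7-12 grows. That would throw out all my informative plates and send us hunting for an incubator fault.

On pH 5 YEPD, glc7-12 is suppressed, as is rsp5-1, and the single mutant grows at 37°C. It is the vma double mutant that barely grows. The cause is unknown and the evidence qualitative, so I can't assume wild-type colony size either.

I'll request control plates carrying wild type and glc7-12, buffered and unbuffered, at both temperatures. The script will flag the strain or incubator if glc7-12 grows on unbuffered YEPD at 37°C. On each pH 5 plate, it will express growth relative to wild type and compare the double mutant with the product of the two singles, treating spores as replicates. I expect the double to resemble vma2Δ at 25°C and to fall well below that product at 37°C.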